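A protease researcher would naturally assume that mutating a catalytic aspartate removes cutting and nothing more. In one intramembrane protease, however, the same residue helps to hold and protect an uncut partner. The mutant loses both abilities, the partner's level drops, and cutting is wrongly declared necessary.

The general point is that an enzyme can remain present after inactivation without remaining fit for its other work.

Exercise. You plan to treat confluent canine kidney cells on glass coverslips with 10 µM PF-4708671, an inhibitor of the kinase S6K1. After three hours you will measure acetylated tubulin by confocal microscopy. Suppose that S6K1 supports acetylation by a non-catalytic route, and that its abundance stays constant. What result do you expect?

Solution. The tempting answer, "no change", assumes that blocking catalysis leaves everything else intact. Functions housed in one molecule are seldom so separable. The inhibitor is the counterpart of the aspartate mutation, and support for acetylation is the counterpart of protective binding. If both activities go, staining will fade, and you may wrongly abandon the non-catalytic model.

The match is imperfect, because the suspected link here is a regulatory phosphate, so that is what you must measure. PF-4708671 increases phosphorylation of S6K1 at Thr389 even as it blocks the enzyme, unlike stress, which decreases both phosphorylation and activity. In human PC3 cells the drug lowers acetylation, possibly because the dephosphorylated form is the useful one.

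Suspect a fall in canine cells too, while remembering that the evidence comes from one line. To settle it, run a three-hour dose series with vehicle controls, and blot sister cultures to see whether phospho-S6 and acetylated tubulin decline as phospho-Thr389 climbs.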